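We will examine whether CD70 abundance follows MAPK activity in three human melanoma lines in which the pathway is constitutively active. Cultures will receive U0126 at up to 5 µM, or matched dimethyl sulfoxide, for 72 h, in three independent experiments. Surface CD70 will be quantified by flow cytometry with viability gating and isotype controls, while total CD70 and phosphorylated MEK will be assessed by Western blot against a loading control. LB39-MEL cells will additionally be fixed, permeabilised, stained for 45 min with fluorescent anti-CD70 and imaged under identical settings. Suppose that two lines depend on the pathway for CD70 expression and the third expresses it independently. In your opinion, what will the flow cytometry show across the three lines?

U0126 inhibits MEK1 and MEK2 allosterically, reducing ERK phosphorylation and the transcription that depends on it. Where that transcription sustains CD70, surface protein declines as existing molecules turn over or are diluted by division. A 72 h exposure should allow this to become evident.

Could activity against other targets alter the pattern? U0126 has some, including effects on MEK5 signalling and cellular redox state, but 5 µM is a modest dose, below the 10–20 µM often used. To change the outcome, a side effect would have to cancel the CD70 loss in a dependent line or substantially alter CD70 in the independent one. Nothing described suggests either. Matched vehicle accounts for the solvent, and viability gating excludes dead cells with misleading staining.

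Flow cytometry should therefore show a dose-related fall in surface CD70 in the two dependent lines, with histograms shifting towards the isotype control and the lowest median fluorescence at 5 µM. The loss may be partial and need not be equal in the two. The third line should remain close to its vehicle control, and total CD70 on the blots should broadly follow the same pattern. When reading those blots, note that phosphorylated MEK can persist or rise as ERK feedback is relieved, so phosphorylated ERK is the direct indicator of inhibition. The expected flow result is two responding lines and one essentially unchanged line.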